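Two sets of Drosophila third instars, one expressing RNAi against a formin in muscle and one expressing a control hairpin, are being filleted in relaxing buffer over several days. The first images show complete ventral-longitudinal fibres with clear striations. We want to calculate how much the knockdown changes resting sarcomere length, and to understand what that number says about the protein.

Sarcomeres lengthen as a larva grows, and third instars are not all equally grown. Each measurement therefore reflects size as well as genotype.

For one muscle over a modest range, write

S = a + bF + gG + error,

where S is sarcomere length, F is fibre length, G is 1 for knockdown and 0 for control, and g is the effect sought. Subtracting the group averages gives

ΔS = g + bΔF.

The plain difference of means is thus off by bΔF. With fully proportional scaling, 8.5 µm sarcomeres and a 10% mismatch would give 0.85 µm. That is pessimistic, since fibres also add sarcomeres, but g may be only 1–1.5 µm. The procedure follows from driving ΔF towards zero.

1. To keep a and b comparable, use one muscle, such as VL3, and pin uniformly. Select similarly sized larvae and exclude Tubby carriers, including TM6B siblings, whose marker adds its own shortening.
2. Measure F between attachments and estimate b within each genotype in a pilot. The relationship is a correlation on which labs' findings vary, so it needs this check.
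3. Fix a common window of F beforehand, such as 400–500 µm, placed where the groups overlap. This shrinks ΔF whatever b is. Dissect surplus larvae, and collect afresh if overlap is poor.
4. Average admitted fibres per larva, compare genotypes and state the exclusions.
5. Confirm that ΔF is now small. Fit `sarcomere_length ~ genotype + fibre_length + batch` to the larval means, and test whether the genotypes share a slope.

If the knockdown itself changes F, as in hypercontraction, bΔF contains real effect. Report both matched and unmatched estimates, and compare body mass. Because sarcomere number equals F/S, counting adds no independent support.

Finally, g includes indirect effects. Reduced contraction can lengthen sarcomeres, so measure crawling before claiming that the formin sets length, and stain myosin because the A-band may change too.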